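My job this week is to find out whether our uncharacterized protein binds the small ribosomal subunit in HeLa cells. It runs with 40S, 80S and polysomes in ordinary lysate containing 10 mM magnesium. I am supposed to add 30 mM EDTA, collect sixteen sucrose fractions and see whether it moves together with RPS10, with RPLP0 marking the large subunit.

What would moving with RPS10 actually tell me? At this EDTA concentration, RPS10 seems to come off the small subunit almost entirely. I should expect it in the first few tubes, well away from 18S rRNA, so overlap with our protein could just mean that both were released. RPLP0 is only partly retained and could point me to two places.

The essential addition is RNA from all sixteen fractions, for both treated lysate and a matched untreated control. Together with absorbance, 18S and 28S will show where the slower, less compact subunits have gone. I also need to see that the rRNA is intact and that 80S ribosomes and polysomes have collapsed.

Next I will probe input and the entire gradient, including the loading zone. That doubles as my check on RPS10, whose loss is only qualitatively documented and may vary between lines. Any replacement marker must track 18S in our buffer.

If our protein follows 18S, that supports small-subunit association. If it stays at the top, I cannot rule binding out, since a real ribosomal protein does that too.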